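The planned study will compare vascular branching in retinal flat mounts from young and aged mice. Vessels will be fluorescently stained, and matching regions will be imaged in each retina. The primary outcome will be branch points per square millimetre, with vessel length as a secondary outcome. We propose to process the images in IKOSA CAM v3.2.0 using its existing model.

Automated branch counts will be checked against hand tracing before the ages are compared. In untreated C57BL/6J skinfold chambers, this model gives up to about ten times the manual count despite similar lengths. In mouse retina, we expect a milder excess together with missed vessels.

One rater will follow a written rule stating whether capillaries count. That rater will trace representative regions from both ages, including the most densely branched, then skeletonize the tracings and count junctions. The software will analyse identical regions. Branches and length will be compared separately, since agreement on length cannot vouch for branches. Overlays will be examined from the widest vessels downward, with tallies of junctions inside lumens, duplicates, artifacts and misses.

No correction factor will be applied. Should false junctions dominate, retraining on retinal images may be tried, followed by the same check on fresh images. We will adopt automated counts only if they stay close to manual counts at both ages, including in the densest regions, and will otherwise report the rater's counts.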